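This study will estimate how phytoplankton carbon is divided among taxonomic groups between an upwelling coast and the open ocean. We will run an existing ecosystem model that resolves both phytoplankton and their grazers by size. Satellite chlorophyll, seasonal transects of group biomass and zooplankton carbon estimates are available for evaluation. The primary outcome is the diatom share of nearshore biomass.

Grazing thresholds will be settled before other tuning, because a low-prey refuge common to all grazers can make tiny cells dominant and diatoms rarest while chlorophyll remains plausible. Each grazer will feed only on total preference-weighted prey in excess of T = 0.012·V^0.27 mmol C/m³, where V is its volume in µm³. This lets larger cells accumulate while small ones are cropped. Otherwise identical runs will use a coefficient of 0.025 and a uniform threshold. Because the scaling is provisional, selection will rest on observed group biomass, succession and the zooplankton-to-phytoplankton carbon ratio.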